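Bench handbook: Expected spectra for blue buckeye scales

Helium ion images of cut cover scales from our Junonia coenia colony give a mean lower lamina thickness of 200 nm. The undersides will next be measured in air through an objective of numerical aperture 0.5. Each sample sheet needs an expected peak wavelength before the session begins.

1. Calculate λ = 2nd·cosθ/(m + ½), with n = 1.56, d = 200 nm and m = 1. Averaging over internal angles θ for this objective gives a baseline near 405 nm.
2. Add 40–80 nm and enter 445–485 nm. Measured peaks and troughs run redder than theory, as if the lamina had another 20–25 nm of thickness. Neither stage tilt nor coating accounts for this.
3. Refine the shift using matched sections and spectra of varied thickness, reserving some for validation, because not every lab finds the same displacement.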